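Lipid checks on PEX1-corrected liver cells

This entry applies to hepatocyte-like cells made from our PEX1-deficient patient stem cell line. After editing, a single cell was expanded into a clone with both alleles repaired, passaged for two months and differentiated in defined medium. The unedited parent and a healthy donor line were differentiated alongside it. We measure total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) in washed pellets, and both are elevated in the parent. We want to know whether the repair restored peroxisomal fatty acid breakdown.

Expect both markers to lie near healthy levels, and use both to judge the repair.

They need separate predictions when the liver is corrected inside an affected animal. There, C26:0-LPC can stay high for months while total hepatic C26:0 recovers, perhaps because of how that pool turns over or because uncorrected tissues supply it. Our cultures descend from one repaired cell. They have no mutant neighbors, any inherited lipid has been diluted through many divisions, and they were corrected before they became liver cells. The standard procedure therefore applies.

1. Confirm the genotype of the harvested batch, because a mix-up with the parent line would mimic a failed repair.

2. Collect at least three independent differentiations per line, using the same medium lot and harvest day. Maturity and lipid supply can both shift the measurements.

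3. Split each pellet, and add the appropriate labeled internal standard to each portion. Hydrolyze one for total C26:0 and extract the other intact, because hydrolysis destroys LPC.

4. Run all lines together in random order with extraction blanks, and normalize to protein. This keeps drift, background and pellet size from passing for biological differences.

5. For each marker, calculate rescue as (parent − corrected) / (parent − healthy), with a confidence interval across differentiations. Expect values near one, allowing for ordinary differences between donors.

6. Stain a parallel well for catalase. A punctate pattern gives independent evidence that peroxisomal protein import has returned.

7. Accept the batch if both lipids and the staining recover. If either lipid remains at the parental level, check the assay, the culture's identity and the edited locus before release, since that result is unexpected in a fully repaired clone.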